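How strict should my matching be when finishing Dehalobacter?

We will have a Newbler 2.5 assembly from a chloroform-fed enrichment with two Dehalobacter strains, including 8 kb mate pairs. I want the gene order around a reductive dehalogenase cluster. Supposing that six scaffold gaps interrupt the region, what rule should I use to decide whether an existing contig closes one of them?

Be strict about identity within the overlap, but let the alignment stop before the contig does. Expect repeat contigs whose middles fit several gaps and whose tips fit one. An end-to-end rule rejects them at their other true locations, while inserting them whole imports sequence from the wrong place.

Query all contigs with the last 1,000 bases before each gap, from both sides. BLASTN cutoffs of more than 95% identity and less than 1e-10 for E work well. Inspect the overlaps and extend until the sides connect, allowing repeats to recur. The two flanks may even overlap each other already.

BLAST any disagreeing tip alone. Replace it with your unique flank when it matches another copy's flank and locally anchored reads give it no support. Otherwise it might be a strain variant or the wrong repeat, so retain both options for your 8 kb pairs or PCR.

Merge with each overlap represented once. Investigate short fills for tandem copies and long ones for a strain missing the insertion. Where length and pairs at both junctions agree, read off your gene order.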